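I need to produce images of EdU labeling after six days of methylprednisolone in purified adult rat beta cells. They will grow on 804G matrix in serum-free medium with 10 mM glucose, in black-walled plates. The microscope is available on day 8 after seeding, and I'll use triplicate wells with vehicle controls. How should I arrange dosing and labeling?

I would normally count backward from the microscope slot. That lets a booking decide how long the cells sit untreated, and time spent waiting can leave living material less able to respond. These cells can lose their proliferative response to glucocorticoids by day 6 without dying, so a late start could give a false negative.

But eight minus six puts my first dose on day 2, and starts up to day 3 work. Counting backward is fine. I'll add 1 µM methylprednisolone or vehicle on day 2, renew medium and compound on day 5, and include 10 µM EdU from then until I fix and image on day 8.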